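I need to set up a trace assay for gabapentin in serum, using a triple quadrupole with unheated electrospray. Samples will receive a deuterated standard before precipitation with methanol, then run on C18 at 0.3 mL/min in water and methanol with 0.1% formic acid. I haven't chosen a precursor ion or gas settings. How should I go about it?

Drug lost with the protein pellet is the common concern, but adding your standard beforehand corrects for it.

Choosing one precursor means relying on the source to make that form, although an energetic step can combine a molecule with its surroundings and hide it at another mass. A small amine on an unheated probe brings tranexamic acid to mind. In acetonitrile-rich eluent, high nebulizing gas and fast flow can send nearly all of its signal into an acetonitrile adduct, probably helped by incomplete desolvation.

That requires acetonitrile, and neither your preparation nor your eluent contains any. Develop the method in the ordinary way. Infuse a standard into mobile phase at your working flow, select [M+H]⁺ at m/z 172, and adjust the gases for a strong, steady response. Optimize collision energy for two fragments, then calibrate in serum against the deuterated standard.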